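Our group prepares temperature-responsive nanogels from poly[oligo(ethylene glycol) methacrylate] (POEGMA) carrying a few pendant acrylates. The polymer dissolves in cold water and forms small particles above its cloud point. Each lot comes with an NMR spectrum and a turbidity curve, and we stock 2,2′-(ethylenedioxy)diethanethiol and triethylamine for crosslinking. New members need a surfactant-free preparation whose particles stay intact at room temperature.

1. Calculate moles of dithiol as 0.5 × polymer mass × moles of acrylate per gram, which supplies one thiol per acrylate.
2. Dissolve the polymer at about 0.5 mg/mL in tetrahydrofuran (THF), then add the dithiol and catalytic triethylamine. This is the decisive step. Precipitating all three together probably traps the reagents beside the acrylates, whereas heating them in water can give equally small particles without effective crosslinking.
3. Promptly drip the mixture into three volumes of vigorously stirred deionized water at 70 °C. Delay allows premature reaction, and salt enlarges the particles. Use a vented vessel in a fume hood, because THF boils at 66 °C.
4. Hold at 70 °C for two hours so that crosslinks form and THF evaporates.
5. Measure size and intensity by dynamic light scattering while hot, below the cloud point and after reheating. Nanogels swell and shrink, whereas uncrosslinked aggregates dissolve.

These amounts rest on one copolymer. If your particles dissolve, recheck the acrylate content and vary the dithiol and amine loadings.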